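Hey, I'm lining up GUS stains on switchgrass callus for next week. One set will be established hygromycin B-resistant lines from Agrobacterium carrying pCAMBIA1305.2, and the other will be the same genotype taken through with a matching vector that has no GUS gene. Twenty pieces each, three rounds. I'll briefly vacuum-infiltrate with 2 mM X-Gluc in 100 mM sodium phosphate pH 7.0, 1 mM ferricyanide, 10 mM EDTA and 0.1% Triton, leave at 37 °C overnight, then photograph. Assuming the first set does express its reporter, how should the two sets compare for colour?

Suppose we ended up with a misleading blue result while the control stayed pale. What could the control have missed? The obvious candidate is surviving Agrobacterium making GUS, because bacteria carrying the control vector would have no reporter. But pCAMBIA1305.2 carries GUSPlus with an intron, which bacteria cannot splice out. That route is effectively closed, and these are established, selected lines anyway.

Next we consider native glucuronidase or substrate breakdown overnight. Either would affect both sets, so our matched control would reveal it. To erase the contrast, it would also have to rival a reporter driven by a strong promoter. Plant background activity generally favours acidic conditions, we are firmly buffered at pH 7.0, and X-Gluc is stable enough for an overnight stain. We should see little or none.

Finally, this version of GUSPlus has a secretion signal, so some colour may spread over the surface or into the solution. That can blur which cells express it, but with the sets in separate wells it will not confuse our comparison. Ferricyanide helps the product precipitate locally, while infiltration and Triton help the substrate get in.

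So we expect the pCAMBIA1305.2 callus to turn clearly blue, probably with patchiness and differences in intensity between lines, and the no-GUS callus to remain its usual cream or pale yellow. The plan is sound as written, and we can read that contrast as reporter expression in the plant tissue.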